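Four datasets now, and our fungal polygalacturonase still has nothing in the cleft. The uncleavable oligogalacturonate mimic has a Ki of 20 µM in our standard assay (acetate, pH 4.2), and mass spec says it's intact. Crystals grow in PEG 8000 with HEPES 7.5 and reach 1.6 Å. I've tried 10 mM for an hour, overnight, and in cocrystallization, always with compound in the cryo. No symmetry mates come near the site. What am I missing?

My best bet is pH. You measure binding at 4.2 and soak at 7.5, where the catalytic aspartates and the sugar carboxylates will be largely ionized and repel each other. Many fungal polygalacturonases are essentially inactive there, and affinity could fall far enough to defeat even 10 mM.

Move your existing crystals into fresh mother liquor with 200 mM acetate replacing the HEPES and the PEG raised by 2 to 5 percentage points. The strong buffer resists pH shifts from carryover and the mimic itself. Step through pH 6.5 and 5.5 in MES, then into acetate at 4.2 to 4.5, allowing about ten minutes each. Soak with 10 mM mimic for an hour, and keep the same compound concentration, buffer and pH in the cryo. Check the pH after adding the mimic, and freeze a few soaked more briefly or at pH 5 in case diffraction suffers.

To confirm the explanation, compare binding at 4.2 and 7.5 by ITC or thermal shift, since activity at 7.5 will probably be too low for a Ki. Include a low pH sample with your cryoprotectant, as glycerol and other polyols can compete for sugar sites. If it interferes, switch to PEG 400. Measure Ki before settling on a milder soak pH, because a charged mimic can lose affinity even where the enzyme is still active.

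Should the crystals crack, crosslink them briefly with glutaraldehyde vapour before transfer. Failing that, cocrystallize at pH 4 to 5 with 1 to 2 mM mimic, microseeding a PEG screen from your current crystals.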